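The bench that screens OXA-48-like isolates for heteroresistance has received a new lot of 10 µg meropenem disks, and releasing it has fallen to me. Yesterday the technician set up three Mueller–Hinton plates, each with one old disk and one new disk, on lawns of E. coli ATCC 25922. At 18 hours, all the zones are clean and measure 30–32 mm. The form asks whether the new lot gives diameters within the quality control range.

Clean overnight meropenem zones on this bench make me pause. When the lawn is an OXA-48-like producer and the question is whether a subpopulation survives, colonies can be invisible at 20 hours and present by 40. Such a zone stays undetermined until the plate and its control have had the extra time.

These lawns, though, are ATCC 25922, a susceptible reference strain with no carbapenemase, and the form asks about diameter. No isolate is being declared free of survivors. The acceptance range is defined at the standard incubation time, so the 18-hour reading is the right one, and a 40-hour diameter would have no valid range to be compared with. I will follow the ordinary procedure.

1. I will check the record for the correct strain, a fresh culture, a 0.5 McFarland inoculum, in-date agar and the incubation conditions that our standard specifies.
2. I will confirm the disks' content, lot numbers, expiry dates and storage conditions.
3. I will inspect the plates for pure, even, confluent lawns and round zones. Any inner colonies would call for a purity check and a repeat.
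4. I will verify each diameter to the nearest millimetre, reading from the back of the plate against a dark background.
5. I will compare the readings with the range in our current quality control table, using the old lot as a check on the run. Anything outside the range would mean holding the new lot and investigating.
6. I will enter the diameters, the strain and the 18-hour incubation time, and sign the form.

Zones of 30–32 mm are what I expect from this strain with meropenem. Provided the records are in order, I will release the lot today and discard the plates as usual.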